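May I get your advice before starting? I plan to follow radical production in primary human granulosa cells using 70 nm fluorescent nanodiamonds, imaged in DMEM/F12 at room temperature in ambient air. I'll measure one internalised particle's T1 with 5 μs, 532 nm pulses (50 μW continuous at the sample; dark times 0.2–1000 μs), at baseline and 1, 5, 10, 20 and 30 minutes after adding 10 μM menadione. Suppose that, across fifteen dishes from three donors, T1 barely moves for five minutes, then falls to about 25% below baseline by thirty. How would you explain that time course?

I read a shorter T1 as more magnetic noise very close to the diamond. Menadione enters cells quickly and redox cycles, producing semiquinone and superoxide, so a fall is expected. But could the handling produce it too?

I'd consider the light first. Green pulses can alter the diamond's charge state or excite medium components, but 50 μW, pulsed, is gentle, and menadione and riboflavin absorb little at 532 nm. Heating should be slight, and even several degrees of drift would be too little to shorten T1 by a quarter.

Then there's the medium. Bicarbonate-buffered DMEM/F12 turns alkaline in air, which could stress cells or change the diamond's surface charge. However, an internalised particle is partly shielded by cellular pH regulation, so I'd expect a smaller effect over thirty minutes. The menadione solvent should matter little at 0.1% or less, and the diamond's own surface spins are already included in its baseline.

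My best explanation is therefore a real, gradual rise in radicals near the particle, driven by menadione. Antioxidant defences initially keep pace, then radical levels climb as glutathione and NADPH are drawn down, with room temperature slowing the process. The early plateau may also include changes too small to resolve. I'd run vehicle-only dishes on the same laser schedule, with pH held steady in both groups, and expect them to stay nearly flat. The 25% fall reports local paramagnetic species, including possibly the semiquinone, and doesn't translate directly into a percentage increase in superoxide.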